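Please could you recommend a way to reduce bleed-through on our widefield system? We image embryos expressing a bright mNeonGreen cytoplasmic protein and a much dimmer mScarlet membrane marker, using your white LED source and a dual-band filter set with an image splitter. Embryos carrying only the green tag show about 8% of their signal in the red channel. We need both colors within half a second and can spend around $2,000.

I would excite the two colors sequentially. The 8% is almost certainly mNeonGreen's emission tail, so it should nearly disappear if the blue light is off during the red exposure.

Keep the dual-band dichroic and splitter, remove the dual-band exciter, and put a motorized filter wheel after the LED. Use single-band exciters around 480/30 and 565/25, matched to your dichroic. Exposures of 50 ms for green and 200 ms for red leave 250 ms for switching and readout. Allow about $700 for filters. A fast wheel may have to be secondhand, so confirm its switching time and software support before buying.

There are three good alternatives:

- Two triggered LEDs, blue and lime, switch almost instantly and suit fast movement, although drivers and combining optics may stretch your budget.
- A redder emission filter, starting near 600 nm, costs about $350 and keeps imaging simultaneous, but removes only part of the leak and sacrifices some mScarlet signal.
- Subtraction is free and worth trying today. Subtract background, register the channels, then subtract 0.08 times green from red. The leak's shot noise remains, which may obscure dim membranes.

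Check the result with green-only embryos at your final settings, and include untagged embryos to distinguish any remaining leak from autofluorescence.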